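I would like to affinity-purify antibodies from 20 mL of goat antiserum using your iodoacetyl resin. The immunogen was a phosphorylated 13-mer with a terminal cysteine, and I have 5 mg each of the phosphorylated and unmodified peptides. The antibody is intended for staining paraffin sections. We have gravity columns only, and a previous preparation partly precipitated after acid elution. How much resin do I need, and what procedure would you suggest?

Use 4 mL of settled resin, 2 mL per peptide. Couple 2 mg of each reduced peptide in 50 mM Tris, 5 mM EDTA, pH 8.5, for an hour in darkness, then block with 50 mM cysteine.

Dilute clarified serum 1:1 in TBS with phosphatase inhibitors and pass it twice over the phosphopeptide column. Wash with 40 mL of TBS containing 0.5 M NaCl.

Given the precipitation, elute with 3.5 M magnesium chloride and promptly dialyze into TBS, since PBS precipitates magnesium. If recovery is poor, try 100 mM triethylamine, pH 11.5, neutralizing immediately.

Pass the dialyzed antibody over the unmodified column and keep the flow-through, repeating until dot blots show only phosphopeptide binding. Try 1 to 5 µg/mL on sections, with a phosphatase-treated control.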